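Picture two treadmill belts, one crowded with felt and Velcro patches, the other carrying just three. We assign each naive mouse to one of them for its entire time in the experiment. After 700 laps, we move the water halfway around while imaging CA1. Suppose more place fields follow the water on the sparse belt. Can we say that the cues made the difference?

With two belts, you should ask whether one came second. A second environment can stay biased toward the goal even after matched training. The evidence is narrow and labs disagree, so if your mice ever switch belts, check by retesting after equal laps.

But look at our assignment. Every animal is in its first environment, with the same practice, so order has no way in. Go ahead and calculate each mouse's fractions of fields that stayed, followed the water, or did neither, and compare the groups. Yes, you can credit a reliable difference to the cues.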